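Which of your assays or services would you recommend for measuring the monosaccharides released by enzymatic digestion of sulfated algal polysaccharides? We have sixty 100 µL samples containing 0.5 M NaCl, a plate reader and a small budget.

I don't sell assays or run a service, but I would recommend doing the PAHBAH reducing-sugar assay yourself. It is cheap, suits a plate reader and tolerates 0.5 M NaCl with matched standards.

Dissolve 4-hydroxybenzoic acid hydrazide at 5% in 0.5 M HCl, and just before use mix one part with four parts 0.5 M NaOH. Add 20 µL of sample to 180 µL of reagent in a sealed PCR plate, heat at 95 °C for ten minutes, cool and transfer 150 µL to read at 410 nm. Duplicates leave over half of each sample spare.

Run standards from 0.05 to 2 mM in your digestion buffer, using the main expected sugar, alongside undigested polysaccharide and enzyme-only blanks. Try a few samples first to check the range, and spike one with standard, since calcium and magnesium can interfere. If the signals are too weak, the copper-bicinchoninate reducing-sugar assay is more sensitive, although protein also reacts.

PAHBAH counts all reducing ends, including those of oligosaccharides, so report the results as sugar equivalents. For a particular free monosaccharide, use an enzymatic galactose or fucose kit, such as those from Megazyme, bearing in mind that it will generally miss sulfated forms. For a full profile, send a few representative digests to a core facility for HPAEC-PAD and tell them the salt concentration.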